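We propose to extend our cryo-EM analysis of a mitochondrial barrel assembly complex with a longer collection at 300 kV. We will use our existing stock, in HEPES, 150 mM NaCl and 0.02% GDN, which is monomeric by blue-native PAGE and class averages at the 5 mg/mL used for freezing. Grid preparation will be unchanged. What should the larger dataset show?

Review: Any complex held in mild detergent invites the question of whether released copies have attached to one another. Fungal SAM can do so through its barrel edges, yielding inverted pairs whose open gates confuse interpretation. Including 200 mM arginine from extraction through elution counters this.

However, the confusion requires pairs in the imaged sample, and this stock consists of single copies at its final concentration and on the grid. Repurifying with an additive would correct nothing.

Expect a map of the individual complex, likely sharper for the extra particles. Freeze the stock as planned, collect the data, and classify and refine in the normal way.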